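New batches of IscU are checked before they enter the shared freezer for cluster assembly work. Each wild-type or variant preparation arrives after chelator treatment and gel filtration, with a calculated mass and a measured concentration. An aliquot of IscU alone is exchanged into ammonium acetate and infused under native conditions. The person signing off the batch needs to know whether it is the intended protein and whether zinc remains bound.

1. Keep ammonium acetate for this check. It inhibits assembly when IscS is working in the spray solution, which is why live reactions need ammonium formate and an optical benchmark. This aliquot holds only IscU, so there is no catalysis to slow.

2. Dilute the protein to about 10 µM and use mild source conditions. A modest concentration reduces the risk of blockage, and low activation helps retain bound metal.

3. Deconvolute the spectrum and compare the apoprotein mass with the calculated value, allowing for loss of the initial methionine. This catches truncations and many sample mix-ups, although substitutions with little or no mass change require sequencing.

4. Look for a species about 63 Da heavier, as expected when zinc replaces two protons. Record its share of the total IscU signal, using the same settings for all batches so that the estimates are comparable.

5. Repeat chelation and desalting if appreciable zinc remains, because zinc blocks iron binding. Release the batch once its mass is correct and its zinc signal is as low as in the other accepted stocks.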